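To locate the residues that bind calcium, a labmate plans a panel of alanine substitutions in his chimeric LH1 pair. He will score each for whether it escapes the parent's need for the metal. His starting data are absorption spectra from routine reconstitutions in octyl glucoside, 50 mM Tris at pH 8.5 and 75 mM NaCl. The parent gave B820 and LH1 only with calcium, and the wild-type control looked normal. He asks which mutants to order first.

Hold the order, because the parent may have no requirement to escape. This buffer's ionic strength is about 0.09 M, and fragile engineered pairs can stop assembling without calcium by about 0.06 M while wild type carries on. Retest the parent in 435 mg Tris base plus 221 mg Tris hydrochloride per 100 mL (about 0.015 M), without salt or back-titration. Run it plain, with 5 mM CaCl₂, and with 15 mM NaCl. If calcium-free complex appears, score mutants by fold enhancement instead. These thresholds are thinly supported, so check them with a salt series.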